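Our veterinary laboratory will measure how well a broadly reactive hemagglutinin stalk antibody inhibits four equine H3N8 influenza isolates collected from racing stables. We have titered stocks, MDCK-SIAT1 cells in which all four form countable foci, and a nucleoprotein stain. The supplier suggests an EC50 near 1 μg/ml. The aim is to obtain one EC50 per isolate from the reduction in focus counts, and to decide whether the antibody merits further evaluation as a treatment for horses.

The customary procedure is to preincubate virus with antibody, infect, wash, and add plain overlay. Its flaw is that foci require spread as well as entry, and a stalk antibody may do most of its work during spread. Removing it can raise the EC50 roughly tenfold, enough to make us reject a useful candidate. Our primary estimates will therefore come from wells with antibody in the overlay.

1. We will set up three arms in triplicate for each isolate. The continuous arm receives antibody during preincubation, adsorption and overlay. The overlay-only arm receives it after adsorption. The washout arm receives it only during preincubation and adsorption.
2. We will prepare eight threefold dilutions from 50 to about 0.023 μg/ml, plus untreated controls. The washout series will also include 150 μg/ml, to cover 100 times the expected EC50.
3. Virus will adsorb to confluent cells in 24-well plates for one hour at 37°C, at a dose giving 30 to 60 foci per untreated well.
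4. We will remove the inoculum, wash, and add 0.5% Avicel. Except in the washout arm and controls, it will contain antibody at the full final concentration.
5. After 16 to 20 hours, we will stain and count only clusters of at least five infected cells. This threshold is fixed now because it determines whether blocked spread counts as inhibition.
6. We will fit 100 × (1 − treated foci / untreated foci) against log concentration, then divide each arm's EC50 by the continuous value.

An overlay-only ratio of one, within replicate variation, will let us omit preincubation in later runs. A large washout ratio will show that potency depends on antibody being present during replication. These checks matter because the evidence for the shortcut is thin and may not extend to this antibody or subtype. Every reported EC50 will carry its antibody timing and focus definition.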